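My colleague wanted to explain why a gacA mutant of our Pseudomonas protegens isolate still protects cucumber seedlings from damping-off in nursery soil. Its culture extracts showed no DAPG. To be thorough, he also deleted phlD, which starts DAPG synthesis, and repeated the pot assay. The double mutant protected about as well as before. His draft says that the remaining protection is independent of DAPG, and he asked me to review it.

The draft can claim only that phlD is dispensable. PhlABC may remain active without GacA and convert outside phloroglucinol into DAPG. Delete phlA in frame in the gacA background and compare all three strains in nursery soil. Also grow them on agar with and without 50 µg/mL phloroglucinol, including solvent and phloroglucinol-only controls, and measure inhibition and DAPG. If only the phlA deletion reduces protection and prevents chemical rescue, DAPG probably contributes through external precursor. Production in soil remains an inference until measured there.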